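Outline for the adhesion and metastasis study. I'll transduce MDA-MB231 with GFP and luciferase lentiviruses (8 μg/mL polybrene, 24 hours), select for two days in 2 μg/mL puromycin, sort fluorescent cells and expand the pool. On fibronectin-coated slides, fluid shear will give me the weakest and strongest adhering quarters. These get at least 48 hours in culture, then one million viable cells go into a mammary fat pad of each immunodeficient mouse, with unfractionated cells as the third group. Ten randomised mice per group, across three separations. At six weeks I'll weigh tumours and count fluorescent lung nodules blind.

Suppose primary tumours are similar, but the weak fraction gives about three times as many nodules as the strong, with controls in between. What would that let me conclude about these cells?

Could labelling and selection have altered adhesion enough to distort the comparison? They might shift the pool somewhat from the parental line, but they happen before the shear separation. All three groups come from the same labelled pool, and weak and strong are defined by how those labelled cells actually adhere. To create a false difference, the label would have to track with adhesion and separately alter spread or detection, which is unlikely in a sorted pool with many integration sites. Had labelling erased the relevant variation, the groups would look alike, and here they differ threefold.

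Similar primary weights argue against the weak fraction simply growing larger tumours that shed more cells. The 48-hour recovery and equal viable doses make acute shear injury an unlikely explanation. Unfractionated cells falling in between is what a mixture should give, and randomisation, blind counting and three separations make the ordering credible, provided it holds across separations and exceeds the scatter between mice.

The conclusion is that this MDA-MB231 population contains cells of differing metastatic ability, and that weak adhesion to fibronectin under shear enriches for those that form lung metastases from the fat pad, about threefold relative to the strong fraction, without increasing primary growth. Adhesion strength is thus a marker of metastatic potential in this model, although whether it is the cause, and which step of spread benefits, remain separate questions.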